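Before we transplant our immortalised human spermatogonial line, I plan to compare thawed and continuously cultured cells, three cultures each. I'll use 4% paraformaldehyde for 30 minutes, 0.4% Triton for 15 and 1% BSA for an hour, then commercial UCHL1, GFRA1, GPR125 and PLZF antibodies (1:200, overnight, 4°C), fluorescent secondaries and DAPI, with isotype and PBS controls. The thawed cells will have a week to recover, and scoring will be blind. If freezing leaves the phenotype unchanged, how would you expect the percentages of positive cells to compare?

The first place you could lose signal is the thaw itself, where some cells die and surface proteins may be damaged. A week of growth should clear dead cells and allow those proteins to be replaced several times or diluted by new synthesis. A lasting difference would require selective loss of a subpopulation or a persistent change in expression, either of which would be a real phenotypic change.

Next comes fixation and extraction. GFRA1 is lipid-anchored and GPR125 is a membrane protein, so Triton could remove some of each. After 30 minutes in paraformaldehyde, though, enough should remain cross-linked to detect, and you need permeabilisation to reach cytoplasmic UCHL1 and nuclear PLZF. Any loss should affect both groups equally and is more likely to dim cells than to erase them.

Finally, the fluorescence might come from antibody bound to the wrong thing. Your PBS control covers secondary binding and autofluorescence, and concentration-matched isotypes cover general immunoglobulin stickiness. Neither excludes cross-reactivity of a particular primary, but a wholly false phenotype would need four different antibodies to mislead together while those controls stayed clean. That is unlikely, especially if each signal appears in its expected compartment.

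I would expect closely similar percentages in thawed and continuously cultured cells for each marker, with differences about the size of the variation between cultures and essentially negative controls. If the line is uniformly spermatogonial to begin with, most cells should be positive in both groups, although the four markers need not give the same percentage as one another. That result would support preservation of the marker phenotype through freezing, and the transplant will test whether the cells still function as stem cells.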